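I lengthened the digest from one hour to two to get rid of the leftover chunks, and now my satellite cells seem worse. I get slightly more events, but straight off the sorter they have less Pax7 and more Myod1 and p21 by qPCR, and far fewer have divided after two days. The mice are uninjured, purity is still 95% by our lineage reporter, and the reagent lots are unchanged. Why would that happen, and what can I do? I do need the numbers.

The extra hour at 37°C is most likely stressing the cells. Satellite cells respond to dissociation as an injury, losing Pax7 and raising Myod1 during the digest itself, partly through the stress kinases p38 and JNK. Activation alone should not delay division, so the higher p21 and slow start suggest stress-induced arrest as well.

You can keep the numbers by inhibiting both kinases and giving only the chunks extra time:

- Include 10 µM SB202190 (p38) and 2.5 µM SP600125 (JNK) from mincing through staining, sorting and collection, with one-tenth strength at harvest and in washes. This can improve both survival and yield.
- Mince more finely and digest for 20 minutes.
- Triturate, let the chunks settle, and collect the supernatant into cold medium with serum and inhibitors. Spin and resuspend promptly, because serum does not reliably stop collagenase or dispase.
- Give the remaining chunks fresh enzyme for 20 minutes while the first fraction waits on ice. Extend this only if too few cells are released.

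Sort the fractions separately once, alongside a two-hour digest from the other leg. Run half the short digest with DMSO alone to confirm that the inhibitors help in your hands. Compare Pax7, Myod1 and p21 transcripts off the sorter, attachment the next morning, and EdU incorporation by 48 hours. If the early fraction recovers, digestion stress is your answer, and you can pool the late one if it performs similarly. Judge yield by dividing cells per mouse, since your slight gain in events may already be a net loss.

If you are still short, return to one hour with inhibitors and add forelimb muscles or another mouse. For expression work alone, fixing before dissociation or adding a transcription inhibitor during digestion limits the artefact, but neither suits cells you want to grow.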